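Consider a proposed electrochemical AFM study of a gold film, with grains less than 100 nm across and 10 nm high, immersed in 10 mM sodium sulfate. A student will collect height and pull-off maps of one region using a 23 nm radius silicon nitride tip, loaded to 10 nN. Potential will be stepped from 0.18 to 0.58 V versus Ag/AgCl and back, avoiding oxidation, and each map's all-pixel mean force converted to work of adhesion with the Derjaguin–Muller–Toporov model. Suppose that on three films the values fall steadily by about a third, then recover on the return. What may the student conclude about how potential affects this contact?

A 23 nm tip can touch both walls of a trench between grains, so pull-off there departs from the sphere-on-flat geometry assumed in W = F/(2πR). Including those pixels can bias the absolute work of adhesion. To produce the trend, however, their geometry or share of the map would have to change reversibly with potential. The same region is mapped throughout, and gold grains keep their shape in this range without oxidation. Each pixel therefore carries an approximately fixed geometric factor, which largely cancels when maps are compared as ratios. Trenches shift the scale of the curve while leaving its shape essentially intact.

The student may conclude that making the gold more positive, from 0.18 to 0.58 V, reversibly weakens its adhesion to silicon nitride in this electrolyte by about a third. Recovery on the return sweep argues against tip wear or steady drift, and agreement across three films shows reproducibility. The values are effective averages over the mapped region, and their relative change demonstrates that potential controls adhesion at this contact.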